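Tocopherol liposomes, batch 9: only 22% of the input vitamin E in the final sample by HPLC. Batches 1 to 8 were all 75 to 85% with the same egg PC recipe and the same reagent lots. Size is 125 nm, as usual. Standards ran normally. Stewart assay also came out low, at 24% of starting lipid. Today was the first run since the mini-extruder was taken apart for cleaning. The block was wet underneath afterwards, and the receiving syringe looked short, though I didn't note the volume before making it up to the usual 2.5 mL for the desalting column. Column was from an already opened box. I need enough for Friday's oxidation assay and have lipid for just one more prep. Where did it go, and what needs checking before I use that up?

It almost certainly leaked from the reassembled extruder. Lipid and vitamin E fell together, the block was wet, and topping up hid the lost volume.

Rebuild it with a new membrane and filter supports, checking the O-rings, bearing, casing nut, needle connections and syringe barrels. Pass 1 mL of buffer through 21 times. It should stay dry and return nearly everything once wetted. If it leaks, replace the faulty seal or syringe, or borrow an extruder.

The column is much less likely, but use a fresh one, record the volume before topping up, and keep all fractions until assayed.

Store batch 9 cold and dark under nitrogen. Its vitamin E to lipid ratio is nearly on target, so it may serve for Friday if concentrated enough.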